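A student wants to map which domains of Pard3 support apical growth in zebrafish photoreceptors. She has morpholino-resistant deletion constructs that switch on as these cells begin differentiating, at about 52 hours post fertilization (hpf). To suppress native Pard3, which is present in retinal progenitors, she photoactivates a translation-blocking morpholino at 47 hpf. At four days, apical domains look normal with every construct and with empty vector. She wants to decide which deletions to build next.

Question 1. Can she conclude that the deleted domains are unnecessary?

She cannot, because the empty vector shows that there was no defect to rescue. Five hours is probably too short for the morpholino to bind and native Pard3 to decay. Even a ten-hour interval can fail for such proteins.

Question 2. What should she change before cloning anything else?

She should photoactivate nearly a day ahead, at 52 minus 22, or about 30 hpf. Lingering Pard3 will probably support most layering. As the true delay is uncertain, she should compare 24, 30, 36 and 42 hpf, selecting the latest that produces a clear defect in well-layered retinas. Staining empty-vector embryos at 52 hpf will check depletion.

Question 3. When can the rescue results guide new deletions?

They become useful once empty-vector cells have shortened apical domains, full-length Pard3 restores them, and injected siblings kept dark remain normal. She must also count differentiated photoreceptors, since knockdown at this time can remove half or more of the rods.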